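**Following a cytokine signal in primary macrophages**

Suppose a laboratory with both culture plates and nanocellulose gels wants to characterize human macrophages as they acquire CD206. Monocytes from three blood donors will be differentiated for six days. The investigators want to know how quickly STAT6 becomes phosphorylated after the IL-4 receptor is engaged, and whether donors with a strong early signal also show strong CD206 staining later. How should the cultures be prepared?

Use conventional differentiation with M-CSF, followed by IL-4.

The choice of scaffold can change the need for cytokines when the goal is simply a CD206-positive population. In serum-free 3D culture, phosphorylated nanocellulose induces this marker on most human monocytes by itself, about as well as M-CSF plus IL-4 does on plastic. Here, however, the response to IL-4 is the subject of the experiment. The cytokine must be supplied at a known moment, and CD206 obtained by another route would not answer the question.

1. Seed CD14-selected monocytes on tissue culture plastic at 100,000 cells per well of a 96-well plate, with 50 ng/mL M-CSF. Prepare separate wells for signaling and for surface staining.
2. On day three, add 20 ng/mL IL-4 to the treatment wells. Give matched wells the same volume of vehicle, so that IL-4 is the only difference.
3. Stop the signaling wells at a series of times, such as 0, 5, 15, 30 and 60 minutes. Lyse them promptly in cold buffer containing phosphatase inhibitors, since phosphorylation can be lost during handling. Pool replicate wells if more protein is needed.
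4. Measure phosphorylated and total STAT6 by immunoblotting. Divide the first signal by the second, and compare that ratio with the vehicle control at each time.
5. Maintain the remaining wells until day six. Detach the cells gently, stain with a viability dye and a CD206 antibody, and analyze live single cells by flow cytometry.
6. Express each response relative to the same donor's control, because staining intensity varies widely between people. Three donors can outline the time course, but more will be needed to establish a relationship between early and late responses.

This procedure yields conventionally defined M2a macrophages with a clear starting time for the signal. Keep both cytokines and proceed on plastic.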